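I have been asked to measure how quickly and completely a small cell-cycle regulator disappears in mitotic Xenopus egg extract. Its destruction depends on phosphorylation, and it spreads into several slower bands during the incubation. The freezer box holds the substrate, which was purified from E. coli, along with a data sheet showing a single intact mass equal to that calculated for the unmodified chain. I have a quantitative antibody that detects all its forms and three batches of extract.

Could the substrate's history distort the endpoint? That is a concern with protein translated in reticulocyte lysate, whose kinases can add phosphates before the assay begins. If hyperphosphorylation protects the protein, that early start allows more of it to escape destruction. With such material I would compare an untreated portion against one treated with phosphatase beads and cleared on a spin column.

This protein has never been in reticulocyte lysate, and its mass shows that it carries no phosphate. A phosphatase would have nothing to remove, so I will use the stock as it is.

I will add it to extract at 25°C and sample from time zero through about an hour, with interphase and proteasome-inhibited reactions alongside. For each lane I will total all forms and divide by the total at time zero, so that a shift is not counted as loss. I will report both the rate and the final level across the three extracts, with calcium and EGTA held constant. Any slow band that survives will have arisen in the extract.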